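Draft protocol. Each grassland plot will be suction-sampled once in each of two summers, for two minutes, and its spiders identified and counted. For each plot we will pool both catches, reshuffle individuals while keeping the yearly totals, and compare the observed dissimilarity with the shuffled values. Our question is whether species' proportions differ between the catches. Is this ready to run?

Comments. A reference made from both years invites caution, because it retains any real fall in numbers. When it is subtracted from biomass change as noise, it cancels genuine decline, and random halves of each year's sample are needed instead.

That harm requires the fall in numbers to be part of what you are measuring. You ask only about proportions. If every species fell equally, the correct answer would be "no difference", and holding the totals fixed properly allows for unequal catches. Go ahead as written.

1. Calculate dissimilarity from each plot's species proportions.
2. Reshuffle the pooled individuals 999 times, preserving both totals.
3. Report where the observed value falls among the shuffled ones, as a test of relative abundances.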